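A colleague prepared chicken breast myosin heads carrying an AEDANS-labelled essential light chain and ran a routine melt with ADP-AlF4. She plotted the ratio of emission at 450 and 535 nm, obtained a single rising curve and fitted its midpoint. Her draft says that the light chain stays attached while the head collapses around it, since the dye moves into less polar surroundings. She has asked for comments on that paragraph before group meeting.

The rise does not show continued attachment. Free light chain can emit further to the blue than bound chain, so the likelier explanation is release as the regulatory domain melts. She should excite unheated samples of free and bound labelled chain at 365 nm, compare their spectra and then heat the free chain alone. A bluer free chain whose I450/I535 stays flat supports release, whereas matching spectra mean that release alone is insufficient. Few spectra underpin this direction of shift, so she needs her own before rewriting the paragraph.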